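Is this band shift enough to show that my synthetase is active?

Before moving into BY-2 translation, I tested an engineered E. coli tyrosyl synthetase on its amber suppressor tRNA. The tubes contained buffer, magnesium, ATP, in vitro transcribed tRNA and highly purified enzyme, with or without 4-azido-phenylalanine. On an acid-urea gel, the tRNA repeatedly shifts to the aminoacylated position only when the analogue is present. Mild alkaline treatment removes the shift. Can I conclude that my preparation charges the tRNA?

Yes, the usual interpretation holds for your assay.

Dependence on the analogue becomes misleading when other synthetases share the tube. In BY-2 lysate, for example, tobacco enzymes appear able to put 4-azido-phenylalanine on this suppressor, giving a signal even if the added protein is inactive. Your mixture contains no lysate, and your purified protein is its only synthetase. The comparison you made therefore answers your question, and the loss of the shift in alkali supports an aminoacyl linkage.

To quantify it, subtract the local gel background from each band and calculate the charged fraction as shifted intensity divided by the sum of shifted and unshifted intensities. Report that fraction with and without analogue, along with the incubation time, enzyme concentration and spread between repeats. Keep the samples cold and acidic so that they stay charged during handling.

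This establishes charging in your defined buffer. When you later measure translation in lysate, judge the enzyme's contribution there against a reaction lacking only the synthetase. Your present conclusion does not have to wait for that.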